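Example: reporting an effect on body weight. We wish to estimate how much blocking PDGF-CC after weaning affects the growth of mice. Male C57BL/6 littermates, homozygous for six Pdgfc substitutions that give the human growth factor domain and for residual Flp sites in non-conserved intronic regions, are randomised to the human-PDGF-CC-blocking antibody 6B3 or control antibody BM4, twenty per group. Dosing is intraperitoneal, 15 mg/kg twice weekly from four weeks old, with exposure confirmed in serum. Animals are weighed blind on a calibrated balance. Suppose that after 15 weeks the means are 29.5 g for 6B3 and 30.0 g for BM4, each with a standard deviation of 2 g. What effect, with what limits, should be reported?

The obvious reading is that blockade has little effect on weight. The difference is −0.5 g, with a standard error of 2 × √(2/20), or 0.63 g. With 38 degrees of freedom, the 95% confidence interval is about −1.8 to +0.8 g.

Could the engineered allele already have disabled PDGF-CC, leaving the antibody nothing to block? That would require a severe loss of expression or activity. Yet the substitutions recreate the natural, functional human domain, which activates the mouse receptor, and short Flp sites in non-conserved intronic sequence are unlikely to disturb transcription or splicing. The controls' 30 g is also ordinary for males of this strain at nineteen weeks. Nothing here suggests a deficiency that would mask an effect.

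The straightforward reading therefore holds. We report that 15 weeks of 6B3 produced no detectable change in body weight, with an estimated difference of −0.5 g (95% CI −1.8 to +0.8 g), or −1.7%. A reduction greater than about 6% is unlikely under this regimen.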